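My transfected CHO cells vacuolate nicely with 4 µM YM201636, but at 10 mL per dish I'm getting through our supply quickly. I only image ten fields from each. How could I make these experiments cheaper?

Shrink the culture, since ten fields need only a few square millimetres of cells. I'd use eight-well chambered coverglasses at 250 µL per well, which gives you 40 wells from the drug you now put in one dish. Keep the cell density the same and scale the transfection mix by area, or transfect one dish and reseed it into the wells. Make one drug master mix to avoid tiny pipetting volumes, and check once that vacuolation matches your dishes.

Depending on your setup, these could save more:

- For fixed cells, 12 or 13 mm coverslips in a 24-well plate need only 500 µL and cost much less than chamber slides.
- For many conditions, a glass-bottom 96-well plate takes 100 µL per well. Fill the outer wells with PBS to limit evaporation.
- Try 0.5, 1 and 2 µM alongside your usual dose, because many lines vacuolate well at around 1 µM. Wash at least three times with complete medium first, since leftover transfection reagent can precipitate YM201636 and may waste part of the dose.
- If any PIKfyve inhibitor will do, apilimod usually works at 20 to 100 nM, though I wouldn't switch partway through a dataset.

Freeze the remaining DMSO stock in small aliquots, since it will now have to last much longer.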